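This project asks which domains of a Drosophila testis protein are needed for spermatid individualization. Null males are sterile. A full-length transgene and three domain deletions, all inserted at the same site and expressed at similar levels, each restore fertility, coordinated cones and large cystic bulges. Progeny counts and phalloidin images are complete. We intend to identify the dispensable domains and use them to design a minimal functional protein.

Domain assignments depend on distinguishing complete from partial rescue. Fertility and orderly cones can persist with roughly half the cysts failing, so all four constructs remain unresolved. Evidence on how often this occurs is thin, and we will check each directly.

We will examine testis cross-sections by transmission electron microscopy, using several males per genotype, aged two to four days, and matched wild-type controls. Eligible cysts will be central, with differentiated mitochondrial derivatives including an electron-dense major derivative. Controls will estimate how often unfinished cysts qualify.

The two primary outcomes, reported separately per male, will be the fraction of cysts with incomplete membrane enclosure and the fraction with retained cytoplasm. We will score at least 60 distinct cysts per genotype. Zero failures would give a 95% upper bound near 3/60, or 5%, although clustering makes this optimistic.

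A domain will be called dispensable only if both outcomes lie within ten percentage points of wild type and full-length rescue. Abnormal mitochondrial differentiation or axonemal polyglycylation will mark a defect as possibly secondary.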